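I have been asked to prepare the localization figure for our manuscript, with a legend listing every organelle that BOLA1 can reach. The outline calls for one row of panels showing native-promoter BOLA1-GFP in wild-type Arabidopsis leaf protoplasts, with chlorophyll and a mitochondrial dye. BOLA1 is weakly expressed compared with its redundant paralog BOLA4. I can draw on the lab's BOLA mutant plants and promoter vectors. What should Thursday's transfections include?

I need three rows. In wild type, this fusion shows only plastids, even at saturating laser power. Mitochondria appear when BOLA4 is knocked out or a strong promoter drives the fusion.

The essential pair is therefore wild type and the BOLA4 knockout, with the same native-promoter construct and matched settings, exposed for mitochondria. UBIQUITIN10-driven BOLA1-GFP in wild type makes the third row.

If a faint pool normally sits in mitochondria, as seems likely, I would need purified wild-type organelles to demonstrate it. I will transfect all three conditions and have the legend tie each location to its condition.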